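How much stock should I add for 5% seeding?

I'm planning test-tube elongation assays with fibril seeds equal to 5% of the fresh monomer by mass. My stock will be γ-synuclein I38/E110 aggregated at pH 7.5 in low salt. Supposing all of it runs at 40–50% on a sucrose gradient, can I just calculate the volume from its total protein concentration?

You would add roughly a third less fibril than intended. Such stocks contain oligomers that travel with fibrils in sucrose but escape brief pelleting in buffer.

Spin an aliquot at 100,000g for 30 minutes and measure what pellets. Immediately run the supernatant on 10–50% sucrose (113,000g, 4 hours) to distinguish monomer from oligomers. I'd read its 50% layer as oligomer, though short fibrils in electron micrographs of that layer would change my mind and send me back to revalidate the spin. Once that's checked, calculate your seed volume from the pelletable concentration.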